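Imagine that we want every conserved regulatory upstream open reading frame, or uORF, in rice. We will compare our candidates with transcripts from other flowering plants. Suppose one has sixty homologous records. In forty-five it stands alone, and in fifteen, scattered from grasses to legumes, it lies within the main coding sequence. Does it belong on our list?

You may want to call it a misannotated piece of the main protein. But the S-adenosylmethionine decarboxylase uORF, a real regulator, appears fused in about a quarter of its records, with fused proteins listed for distant species. That is just one family, but your rule would throw it out.

So work with the proportion. Take at least ten transcripts whose largest ORF matches your main ORF. Call a uORF match fused if it falls inside that largest ORF, in any frame, and divide the fused count by the total. Set aside anything at 0.3 or above. That line retains known plant regulators, although it hasn't been shown to outperform other filters.

Next, require peptide conservation in three or more orders. With one sequence per flowering-plant order, median pairwise Ka/Ks should be under 0.5 and significantly below a simulated null, at q < 0.05. Then look through protein records and splice variants.

Our candidate scores 0.25, which a suspected fragment can also do. Provided it passes the conservation tests, we keep it, flagged as unresolved.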